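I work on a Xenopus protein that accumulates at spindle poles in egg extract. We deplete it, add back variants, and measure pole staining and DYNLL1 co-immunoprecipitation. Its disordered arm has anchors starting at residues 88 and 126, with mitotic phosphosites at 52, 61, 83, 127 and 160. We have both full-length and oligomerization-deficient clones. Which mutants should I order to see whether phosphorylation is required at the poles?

Order a main mutant with alanines at 52, 61 and 160 only. Leave 83–92 and 121–130 untouched, which preserves each anchor, five residues before it and two after it.

Site 127 is plainly in an anchor, but 83 is the one you could overlook. DYNLL1 holds a longer strand than its consensus suggests, and a substitution five residues upstream can weaken binding and add to a defect in the other motif. An all-alanine mutant would confuse that damage with a need for phosphate.

Also order 83 alone, 127 alone, their combination and a mutant lacking both anchors. Build the 127 single from the parent so that it does not inherit the change at 83. Compare them all with the parent in the oligomerization-deficient backbone, because oligomerization can conceal poor binding. Quantify the bands, since a surviving band may represent too little binding for function.

If staining and binding decline together, compare binding in interphase and mitotic extracts. Your boundaries are only predictions, so also test unphosphorylated wild-type and mutant fragments for direct weakening.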